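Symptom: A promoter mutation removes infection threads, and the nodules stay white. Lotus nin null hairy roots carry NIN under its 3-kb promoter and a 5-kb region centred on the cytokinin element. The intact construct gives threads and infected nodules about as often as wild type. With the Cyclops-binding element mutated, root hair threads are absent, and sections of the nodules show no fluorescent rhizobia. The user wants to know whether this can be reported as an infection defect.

Yes, the straightforward reading holds. Motif assignments become misleading when an enhancer is cut so close to its core that it barely rescues. A promoter mutation can then remove nodules along with threads, making an infection motif seem necessary for organogenesis too.

Here the enhancer already spans 5 kb, and the intact construct restores both processes well. Nodules also persist after mutation. There is no reason to clone a longer fragment or compare enhancer sizes.

Finish the usual analysis. For each construct, divide the number of transgenic root systems with root hair threads by the number examined, and do the same for nodules. Report total and infected nodule counts, with their difference as uninfected nodules. Show the sections alongside these counts, since they establish that the white structures are nodules without bacteria.

State that, in this construct, the element is required for root hair infection and dispensable for forming nodules. Keep the statement specific to the transgene, as loss of the endogenous element has a milder effect on threads.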